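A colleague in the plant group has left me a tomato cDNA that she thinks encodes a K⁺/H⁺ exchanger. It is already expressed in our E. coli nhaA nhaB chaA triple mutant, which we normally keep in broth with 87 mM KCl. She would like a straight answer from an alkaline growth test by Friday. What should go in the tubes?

Our everyday broth would blur the answer, since its potassium lets vector-only cells grow at pH 8.0. Pushing to 8.5 could stop her clone even if it works. I'll therefore use tryptone and yeast extract without added KCl, hold pH 8.0 with 100 mM HEPES–Tris, and read OD600 after 24 hours at 37 °C to allow for lag. Support for this recipe is slim, so I need a known K⁺/H⁺ antiporter to grow while vector-only and Na⁺(Li⁺)-only controls fail. If hers fails, I'll retry with 87 mM KCl in case its affinity is low.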